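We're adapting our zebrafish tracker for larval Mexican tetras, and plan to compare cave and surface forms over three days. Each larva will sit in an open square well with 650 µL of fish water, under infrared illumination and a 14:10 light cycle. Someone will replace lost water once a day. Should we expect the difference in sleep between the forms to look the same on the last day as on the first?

Best answer: I wouldn't count on it, given that you're correcting a continuous loss only once a day. In any small open container, evaporation leaves the solutes behind, so their concentration creeps upward until the refill knocks it down. Losing a fifth of the water raises it by a quarter.

Your tetras will experience that as repeated changes in salinity, each with a disturbance. Zebrafish larvae reportedly sustain their behavior less well under this routine than in sealed wells, with salinity the likely but unproven cause. I suspect tetras could also slow down, which would be scored as extra sleep. If the forms differ in sensitivity, the gap could shrink or grow, and you might mistake that for development.

With zebrafish from day 4 to day 7, the practice is to seal the plate with optical adhesive film and exclude wells that trap bubbles. They tolerate this despite the apparent oxygen risk, but your species may have different needs, so try a small, closely watched pilot of both forms first. Fill to the rim, dry the rims, press qPCR film around each well, and set tracking thresholds with it in place. Keep siblings in an open, refilled plate for comparison, and leave out any sealed wells with bubbles or leaks. If both forms stay healthy under the film and remain at least as active as their siblings through the third day, seal every plate in the real experiment.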